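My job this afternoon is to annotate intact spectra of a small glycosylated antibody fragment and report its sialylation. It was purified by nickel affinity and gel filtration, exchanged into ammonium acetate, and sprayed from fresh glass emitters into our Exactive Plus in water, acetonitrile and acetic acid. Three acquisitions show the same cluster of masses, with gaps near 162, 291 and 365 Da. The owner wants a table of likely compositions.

Clusters like this arise because cells attach different numbers of sugars to the same polypeptide. A hexose adds 162.053 Da, a sialic acid adds 291.095 Da, and a hexose with an N-acetylhexosamine adds 365.132 Da. Those account for my gaps.

False members can join such a cluster when trifluoroacetic acid is used in purification or the mobile phase. Its adducts add 113.993 Da apiece and can withstand the strongest in-source activation, which would send me to All Ion Fragmentation at 10 eV. This sample, however, went from aqueous purification into acetic acid and a fresh emitter. It never met trifluoroacetic acid, so the existing acquisitions will do.

I will deconvolute as usual, subtract the polypeptide mass with its disulfides accounted for, and match the remainders to plausible glycans. For sialylation, I will divide the summed intensity of sialylated forms by that of all assigned forms and average across acquisitions. The table will label the compositions as proposed, since intact mass cannot establish linkages or distinguish isomers.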